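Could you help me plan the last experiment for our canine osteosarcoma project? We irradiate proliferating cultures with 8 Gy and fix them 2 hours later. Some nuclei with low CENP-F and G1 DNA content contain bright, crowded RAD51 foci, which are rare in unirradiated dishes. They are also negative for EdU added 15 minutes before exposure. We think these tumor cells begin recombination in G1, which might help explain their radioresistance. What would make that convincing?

Above all, you need to show that those cells were already in G1 when irradiated. A cell hit in G2 or mitosis can divide within your 2 hours despite the checkpoint. Both daughters would carry damage and pass all your gates, including EdU, because their mother finished replication before labeling began. Here is how to keep them out.

1. Titrate nocodazole on unirradiated cells, beginning around 50 ng/mL. Choose the lowest concentration at which mitoses accumulate and no anaphases or telophases appear.
2. Set up four groups: sham with vehicle, 8 Gy with vehicle, sham with nocodazole, and 8 Gy with nocodazole.
3. Add drug or vehicle 1 hour before exposure and maintain it until fixation 2 hours afterward, including in any fresh medium. This unbroken block matters most.
4. Keep EdU present throughout and reject labeled nuclei, since early S cells have little CENP-F. Reject mitotic cells and those with twice your line's G1 DNA content, which may have slipped out of arrest.
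5. Score about 200 G1 nuclei per group in each of three experiments. Record the positive fraction and, for your crowded foci, total focus area multiplied by mean focus intensity per nucleus.
6. Subtract the matching sham from the irradiated value, separately for drug and vehicle.
7. Verify that irradiated S/G2 cells still form RAD51 foci under the drug. Stain for RPA too, since little or none in G1 would argue against active resection.

A response that survives the block supports recruitment in G1, though it does not demonstrate finished recombination. One that vanishes probably came from cells damaged before division, and a partial loss suggests both sources.

The evidence for this carry-over is narrow and indirect, so let these controls decide for your dog cells. For much later time points, track live cells instead, because prolonged mitotic arrest causes damage itself.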